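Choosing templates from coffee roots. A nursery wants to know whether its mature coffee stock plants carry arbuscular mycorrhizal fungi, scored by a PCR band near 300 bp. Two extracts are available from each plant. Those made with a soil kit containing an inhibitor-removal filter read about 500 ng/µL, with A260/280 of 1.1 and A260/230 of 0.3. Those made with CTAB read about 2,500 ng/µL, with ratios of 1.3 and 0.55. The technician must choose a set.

Start with the kit extracts and let a trial PCR decide. Ranking by ratios misleads because ultraviolet absorbance does not measure polymerase inhibition. Filtered extracts this impure can amplify a short, multicopy target, while slightly better-looking CTAB extracts can fail. Dilute by the reading divided by 20, here 25-fold, even though the reading is probably inflated. Use 2 µL per 25 µL reaction, and accept preps giving the expected band beside a blank no-template control. The supporting evidence is limited and covers only band detection in colonised roots, so test your own material.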